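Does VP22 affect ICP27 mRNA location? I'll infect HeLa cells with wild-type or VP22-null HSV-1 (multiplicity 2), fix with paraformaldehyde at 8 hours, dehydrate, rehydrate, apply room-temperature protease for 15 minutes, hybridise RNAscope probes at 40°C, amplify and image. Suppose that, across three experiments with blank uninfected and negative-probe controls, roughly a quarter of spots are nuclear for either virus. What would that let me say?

I'll follow the message from its gene to a counted spot. ICP27 mRNA is made in the nucleus, exported, translated and eventually degraded. Fixation captures the balance of those processes, so I am measuring location at one moment. That matters because VP22 restrains the viral nuclease vhs, whose activity can alter both cytoplasmic survival and nuclear retention of RNA. Opposing changes could cancel, but that would require a coincidence, and it would not invalidate a statement about location.

Next come dehydration, protease and hybridisation. Crosslinking should retain most RNA, although some cytoplasmic message may wash out and some nuclear message may remain inaccessible. Crowded spots may also merge. These effects could shift the absolute fraction, but both viruses receive the same treatment. To hide a change from a quarter to, say, 60% nuclear, I would have to miss nearly four-fifths of the nuclear signal selectively in the mutant. That seems unlikely if spots are resolvable, and merging would be visible as bright nuclear patches.

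Could I also be counting viral DNA? It is replicating by 8 hours, and my blank controls cannot exclude it. However, there is no denaturation step, and 40°C will not open this GC-rich duplex. Single-stranded replication intermediates might contribute some spots, so I would use an RNase-treated infected sample before treating the quarter as exact. Even so, extra nuclear background would not explain away the cytoplasmic majority, and strong retention would still deplete it.

I could therefore say that ICP27 mRNA is predominantly cytoplasmic at 8 hours in HeLa cells, and that removing VP22 makes no detectable difference to its nuclear–cytoplasmic distribution under these conditions. I would leave open small effects, changes in abundance or translation, and later retention. To extend the claim, I would add a 16-hour point, when unrestrained vhs may matter more.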